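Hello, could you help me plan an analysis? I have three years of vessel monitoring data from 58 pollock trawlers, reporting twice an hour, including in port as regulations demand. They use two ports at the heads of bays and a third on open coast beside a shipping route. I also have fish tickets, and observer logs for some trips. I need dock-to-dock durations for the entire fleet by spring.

Mandatory reporting still leaves holes in port, and on the order of one trip in eight can be missing its first or last in-port position. Polygon cuts then merge or mistime trips, which a gap flag cannot fix. I suggest this plan.

First, map the gaps and discard positions implying over 14 knots.

Second, mark provisional boundaries with port zones. Try 10 nautical miles for the bays, shrinking wherever boats fish or pass, particularly on the open coast.

Third, and most important, recover unseen calls. From each gap, subtract (d1 + d2)/v, the distances to port on either side divided by transit speed. Split when an inbound boat reappears outbound with time to have stopped. At the exposed port, use speed to exclude passers-by. Corroborate with tickets.

Fourth, restore the run to the dock. For large zones, add mean times from unbroken tracks, by port and direction, or you will lose about an hour and a half per end. For small zones, add distance over speed.

Thresholds are local, so tune them on some observed trips and check the rest, allowing two reporting intervals.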